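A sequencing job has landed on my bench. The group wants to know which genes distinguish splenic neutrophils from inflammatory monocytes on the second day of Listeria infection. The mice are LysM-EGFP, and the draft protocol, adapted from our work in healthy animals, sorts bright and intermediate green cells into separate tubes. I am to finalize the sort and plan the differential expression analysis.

Everything downstream depends on what enters those tubes. At this stage of infection, I should expect the two cell types to share roughly one EGFP peak. Cutting it in two would give me two mixtures, shrinking real expression differences and perhaps highlighting genes that merely track lysozyme activity. Deeper sequencing would not repair that.

I will therefore sort on antibodies. Both tubes will take live CD11b-positive cells, with Ly6G-positive, Ly6C-intermediate cells going into the neutrophil tube and Ly6G-negative, Ly6C-high cells into the monocyte tube. EGFP will be recorded without deciding anything.

There is little evidence on exactly how complete the merging is, so I will run healthy spleens alongside at unchanged settings. For each animal, I will overlay the two green distributions and take the ratio of their medians, expecting severalfold in health and close to one in infection.

I can then compare expression between the antibody-defined fractions, paired by mouse. Any infected material already sorted on green alone stays labeled myelomonocytic unless this check shows real separation.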